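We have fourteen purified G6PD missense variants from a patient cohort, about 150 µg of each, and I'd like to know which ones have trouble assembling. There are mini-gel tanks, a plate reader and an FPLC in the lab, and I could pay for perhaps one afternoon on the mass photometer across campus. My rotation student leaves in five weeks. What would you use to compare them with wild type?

I'd run all fourteen on analytical size exclusion on your FPLC, then use the mass photometer afternoon to check the interesting ones. G6PD exchanges between monomers, dimers and tetramers, so compare everything at matched concentration, pH and NADP+.

Use a Superdex 200 Increase 10/300 or similar in 80 mM sodium phosphate pH 8.0, since Tris with NaCl favors dissociation. Spin the samples and inject about 30 to 50 µg in 100 µL at 0.5 mL/min. Each run takes about 50 minutes, so the set fits into a week. Establish conditions with wild type, and repeat it daily. Later elution suggests dissociation or failure to tetramerize, while material in the void indicates aggregation. Assaying fractions for NADPH production at 340 nm shows which species are active.

The other methods fit in as follows:

- Native PAGE is the best first screen if you lack a suitable column. Load 2 to 3 µg per lane on a 4 to 16% blue native gel, run cold. Blue native reduces the charge effects of substitutions, though the dye can separate weak oligomers.
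- Partially native PAGE can flag defective dimers. Load unboiled samples without SDS or reductant on an SDS gel. Wild type mostly dissociates, while variants with impaired structural NADP+ binding can persist as a slower dimer. Quantify each dimer band as a fraction of its lane, and flag excess slow dimer. This may not hold everywhere, so check against size exclusion and activity, even for normal-looking variants.
- Mass photometry gives monomer, dimer and tetramer proportions from under a microgram. At its usual 10 to 50 nM, even wild type may partly dissociate, so measure that first and keep the time after dilution constant. Budget for wild type and about six variants in triplicate.
- Crosslinking is a cheap fallback. Try 0.05% glutaraldehyde for five to ten minutes with 0.1 mg/mL protein in HEPES, quench with Tris, and run SDS-PAGE.

Have the student screen in weeks one and two, retest suspects with and without 10 to 100 µM NADP+ in week three, and do photometry in week four, leaving a week spare. That cofactor comparison is worth the protein, because structural NADP+ binds near the dimer interface and can rescue or conceal a defect.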